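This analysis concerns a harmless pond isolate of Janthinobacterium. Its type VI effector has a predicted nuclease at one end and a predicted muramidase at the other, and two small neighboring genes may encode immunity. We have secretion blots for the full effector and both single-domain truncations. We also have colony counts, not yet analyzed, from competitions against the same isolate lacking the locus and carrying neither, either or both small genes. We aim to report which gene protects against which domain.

A quick analysis could label a working domain inactive and its immunity gene dispensable. Kin can survive a delivered domain even without immunity, and secretion blots or catalytic mutants would not expose this. How often it happens is unknown, so we will first check whether the kin counts resolve both pairs. If they do, mapping is complete.

Otherwise, we will repeat the mapping in laboratory E. coli, first checking susceptibility by expressing each domain, with the muramidase directed to the periplasm. Because E. coli lacks immunity to the isolate's other effectors, we will identify these by comparing wild-type and secretion-deficient secretomes, then delete them along with the studied effector. This attacker must still secrete Hcp yet kill no more than a secretion-deficient mutant.

Attackers carrying empty vector, full effector or either truncation will meet prey carrying neither, either or both candidates. We will compare log-transformed counts within each species and assign a pair when only one gene protects against a truncation. Killing confined to E. coli will be reported as prey-dependent activity. If neither prey dies, we will try other species or conditions.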